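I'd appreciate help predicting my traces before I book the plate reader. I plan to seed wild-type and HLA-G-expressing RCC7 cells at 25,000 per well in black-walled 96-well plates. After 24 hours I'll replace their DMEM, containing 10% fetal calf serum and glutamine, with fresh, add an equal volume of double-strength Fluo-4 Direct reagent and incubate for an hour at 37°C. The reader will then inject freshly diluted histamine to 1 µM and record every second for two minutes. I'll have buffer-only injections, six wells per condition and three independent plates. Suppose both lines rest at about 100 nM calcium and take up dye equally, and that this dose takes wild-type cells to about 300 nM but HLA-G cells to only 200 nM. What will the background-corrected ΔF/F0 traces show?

The main thing to work out is where your calcium levels sit on the dye's binding curve. Taking Fluo-4's dissociation constant as roughly 345 nM, it is about 22% occupied at 100 nM, 37% at 200 nM and 47% at 300 nM. That is well short of saturation. Because free dye is almost dark, ΔF/F0 comes to about 1.1 for wild-type and 0.6 for HLA-G cells. Affinity is often weaker inside cells, and a constant of 1 µM would give about 1.5 and 0.8. Either way, the twofold difference in calcium rise is only slightly compressed.

Serum deserves a thought, since it can trigger calcium signals, cleave the dye ester and degrade histamine. However, it is down to 5% during loading, and a transient from the medium change should fade within minutes, against your hour's wait. Fluo-4 Direct is formulated for use in medium, with a suppressor for extracellular fluorescence, and you have stipulated equal loading and resting calcium. Serum amine oxidase would have to destroy much of the histamine within the seconds it takes to act, whereas any appreciable loss should take many minutes or longer. None of this should mask the response.

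Timing is also comfortable. The dye responds in milliseconds, while histamine responses typically rise over several seconds and decay over tens of seconds, so one reading per second will catch the peak, provided each well is recorded from its own injection with a short baseline beforehand.

Expect both traces to rise within roughly 5 to 20 seconds and then fall towards baseline or a low plateau. Wild-type should peak at a ΔF/F0 of roughly 1 and HLA-G at roughly 0.6, about 55 to 60% of the wild-type height. Buffer wells should stay nearly flat apart from a small injection blip. I'd book the reader.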